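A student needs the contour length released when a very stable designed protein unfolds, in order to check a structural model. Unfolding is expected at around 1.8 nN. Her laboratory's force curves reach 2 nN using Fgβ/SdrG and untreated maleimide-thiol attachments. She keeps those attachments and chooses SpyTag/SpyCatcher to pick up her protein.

1. Can she count on reaching the unfolding force?

No. Covalent pickup may lower the maximum detachment force, leaving no unfolding step to measure.

2. Why might a reversible pair reach higher?

It lets anchors be stretched repeatedly, which probably hydrolyzes their rings into a stronger form. Her covalent tethers face their only pull with the rings closed.

3. How should she obtain the length?

She should use Fgβ/SdrG, or try opening the rings at both ends with mild alkali. Since evidence is sparse, she should compare treated and untreated tethers and verify that the protein still folds.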